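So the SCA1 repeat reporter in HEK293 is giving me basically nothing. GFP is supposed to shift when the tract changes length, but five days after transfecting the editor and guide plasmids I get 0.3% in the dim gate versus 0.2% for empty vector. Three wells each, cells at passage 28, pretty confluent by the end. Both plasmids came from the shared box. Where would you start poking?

I'd start with the plasmids, since shared tubes may not hold what the label says, and 0.3% versus 0.2% is probably background. Send both for whole-plasmid sequencing, checking the editor variant, spacer, scaffold and PAM against your reporter. Remake anything doubtful from a verified stock.

Meanwhile, check delivery. Transfect at 60 to 70% confluence with a little red fluorescent plasmid, and look for over half the cells to be red at 48 hours. Include a proven guide suited to your editor and sequence its target. Few red cells means transfection needs fixing, while plenty of red without editing points to the editor.

If both work, suspect timing. Crowded cells divide less, and old GFP lingers, hiding newly dim cells. Split to keep them growing, enrich for transfected cells, and read at days 5, 8 and 12. Add doxycycline if the reporter is inducible. Look at the bright tail too, because in the usual intronic CAG reporters, contractions raise GFP and expansions lower it.

Passage 28 alone wouldn't worry me, but the reporter could have silenced or lost repeats. Check baseline GFP against plain HEK293, size the tract, and thaw an earlier vial if either is off. If flow stays flat, sort the brightest and dimmest 1% and size their repeats to see whether GFP is tracking length at all.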